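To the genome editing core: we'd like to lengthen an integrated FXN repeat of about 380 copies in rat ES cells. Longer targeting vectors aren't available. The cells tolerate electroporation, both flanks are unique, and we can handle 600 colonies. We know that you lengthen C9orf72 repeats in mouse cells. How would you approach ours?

Your job changes both motif and host from our usual one. Damage that extends one repeat may have no effect on another, and why is unknown. We normally nick C9orf72, but nicking FXN can yield nothing in mouse ES cells. We suspect that it could waste your screen in rat cells too.

Our first candidate is wild-type Cas9 ribonucleoprotein, cutting once about 15 bp from the tract. In mouse cells, that mostly preserves FXN length while giving gains of 100–240 repeats in about 3% of clones. The data are sparse and inconsistent across labs, so we propose a pilot of 100 colonies each for nuclease, nickase and no treatment. We'll screen by PCR, verify gains and flanks by sequencing, and spend the remaining colonies on whichever enzyme proves productive.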